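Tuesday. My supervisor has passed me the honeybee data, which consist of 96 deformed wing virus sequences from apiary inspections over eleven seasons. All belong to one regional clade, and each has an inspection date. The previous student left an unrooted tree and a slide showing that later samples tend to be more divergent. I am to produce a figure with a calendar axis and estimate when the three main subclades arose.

What am I missing? I have dates and a topology, but no root. The slide suggests temporal signal, which I'll replot, but even an excellent R² wouldn't establish the root or the clock.

That makes me wary of TreeTime's rerooting, or `rtt` before node.dating. Both use regression that counts related tips as separate evidence. If the root lands wrongly, some branches get too much time for their substitutions and others too little. I'd face perhaps two to four chances in ten of failing diagnostics with nothing wrong in the clock model. Knowing the true rate wouldn't rescue it either.

My main decision, then, is to search for the root while fitting dates. I'll rescale branches to substitution counts and call `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Root-searching treedater or LSD would be fine too. I could pass the resulting root to TreeTime, though that combination hasn't been validated.

The case for all this rests on simulated constant-size populations, which apiaries may not resemble, so I need my own checks.

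First comes DiagnoDating's predictive check. I'll simulate substitutions along the dated tree and ask whether the observed branch-length mean, variance, maximum and internal fraction of total length look typical, after false discovery rate correction.

Residuals come next, and they need posterior trees because point estimates leave them underdispersed. BactDating supplies those. Otherwise I'd multiply fitted durations by the rate and do a short BactDating run with a continuous strict clock, holding clock and coalescent rates fixed. For a branch carrying l substitutions, I'll take the Poisson cumulative distribution F with mean rate × duration and sample u uniformly from F(l−1) to F(l). I'll apply Anderson-Darling to qnorm(u) against N(0,1) in each tree and record the median p-value.

Should a regression-rooted version fail, I'll compare its root with the joint placement before blaming the biology. Should the joint fit fail, I'll look at extreme branches, then recombination, uneven rates, population structure and weak signal. Even if everything passes, the dates could still be wrong, and my caption should present them as estimates.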